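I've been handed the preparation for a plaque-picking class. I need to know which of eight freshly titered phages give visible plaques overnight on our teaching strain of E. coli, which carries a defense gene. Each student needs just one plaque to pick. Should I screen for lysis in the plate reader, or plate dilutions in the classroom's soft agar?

Dead stocks would be the usual worry, but these have fresh titers.

I do pause at using a yes-or-no endpoint, since a badly hindered process may still reach it. Defended lawns can give normal plaque counts despite real protection, probably because a few progeny per infection suffice. That may well happen here. It would only mislead me, though, if I called the defense weak or absent. My question is whether students will see plaques, and a partly inhibited phage that makes them serves perfectly well.

I'll use soft agar, plating tenfold dilutions with the class's strain, medium and incubation time, and choose whichever phages give clear, well-separated plaques.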